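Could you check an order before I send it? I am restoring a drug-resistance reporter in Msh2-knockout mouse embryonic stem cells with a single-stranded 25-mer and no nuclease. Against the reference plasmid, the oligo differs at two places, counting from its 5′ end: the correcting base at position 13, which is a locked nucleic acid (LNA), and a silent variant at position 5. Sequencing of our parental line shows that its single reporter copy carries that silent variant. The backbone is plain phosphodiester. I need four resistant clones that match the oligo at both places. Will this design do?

Yes, order it as it stands.

A base at position 5 needs special care when the oligo has to deliver it. The first six to eight nucleotides are apparently cut away after annealing, so a new substitution there is usually lost while the central one gets in. In that case you would make the three linkages immediately 3′ of it phosphorothioate.

Your parental line, however, already has the silent variant. The oligo matches the genome at position 5, and its only mismatch is at position 13. Whether the 5′ end survives or is trimmed, the clone will have the base you want. Protection would have nothing to rescue.

1. Keep the central LNA and the phosphodiester backbone.
2. Transfect as usual, with a no-oligo control to reveal background resistance.
3. Select, then pick the four colonies you need and a few spares.
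4. Sequence across the target to confirm the correction and exclude unintended changes.

When you write this up, report one introduced substitution, since the silent variant was inherited from the parental line.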